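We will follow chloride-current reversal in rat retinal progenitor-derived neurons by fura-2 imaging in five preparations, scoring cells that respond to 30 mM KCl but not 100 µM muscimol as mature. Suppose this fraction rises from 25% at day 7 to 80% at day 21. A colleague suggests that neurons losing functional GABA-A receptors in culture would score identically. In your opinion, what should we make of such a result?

Your colleague is right that a neuron without working GABA-A receptors would score as mature. But to explain your result, receptor function would have to disappear in over half the neurons, roughly three quarters of the initially responsive share, while their KCl responses survived. Differentiating retinal neurons generally retain or gain these receptors, whereas falling intracellular chloride is a normal part of their development. Loss on that scale is unlikely.

I also considered what the reagents do. Muscimol at 100 µM desensitizes receptors, but with reasonably fast application the initial depolarization still triggers calcium entry. KCl can load cells with chloride, which would favour muscimol responses and undercount maturity, so give muscimol first or allow recovery. Fura-2 buffers calcium, but the KCl response shows that each scored cell can report an influx, and matched loading is unlikely to produce a 55-point shift.

I would read the result as good evidence of the expected developmental loss of depolarizing GABA-A responses, most likely through a negative shift in chloride reversal. Imaging doesn't give the reversal potential or distinguish hyperpolarization from shunting. If you want to claim either, gramicidin perforated-patch recordings at day 21 would provide that and also answer your colleague directly.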